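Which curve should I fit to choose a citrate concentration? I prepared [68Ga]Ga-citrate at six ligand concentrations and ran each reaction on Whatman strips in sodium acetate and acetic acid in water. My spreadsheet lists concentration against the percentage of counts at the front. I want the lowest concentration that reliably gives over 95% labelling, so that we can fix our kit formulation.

Best answer: Those percentages come from adding up all the radioactivity that reaches the front, whatever its chemical form. With paper and aqueous acetate, that can include unreacted gallium, which may appear both near Rf 0.2 and beneath the citrate complex at 0.95. Your poorest reactions could therefore look much better than they are, leading you to choose too little citrate. Neither curve fitting nor narrower integration windows can undo the overlap.

Reports on this are mixed, so develop generator eluate by itself and look for activity at the front.

Then repeat the series on iTLC-SG with your acetate buffer, first confirming that eluate gives just one peak near Rf 0.1. Product should run near 0.9. Calculate labelling as 100 × counts above Rf 0.5 / total counts, corrected for decay and background. Check each reaction for colloid on another iTLC-SG strip in acid-citrate-dextrose solution A, where colloid stays behind and both soluble forms advance. Do not subtract colloid twice.

Plot the new values, choose the lowest concentration comfortably above 95%, and confirm it with replicate preparations.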